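The water level in a basin depends on the drain as much as the tap. Immunologists meet this when they feed tau protein to the brain's scavenger cells. An antibody that cannot engage the cells' receptors can leave them packed with tau and so look excellent at promoting uptake, probably because what enters is poorly digested.

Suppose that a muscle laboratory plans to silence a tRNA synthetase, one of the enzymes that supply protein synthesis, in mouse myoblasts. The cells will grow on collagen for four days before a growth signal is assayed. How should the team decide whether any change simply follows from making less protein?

Their question concerns the tap, but the handy test, blotting for a short-lived protein such as REDD1, shows the water level. As with tau, sluggish disposal could flatter the inflow, and the team might announce a signaling role prematurely.

In human cancer cells, prolonged synthetase depletion can cut synthesis by around 70% without disturbing REDD1 or the stress marker phospho-eIF2α. The explanation is unknown, and muscle cells may differ, so the team should check directly. On day four, they should supply radioactive methionine and cysteine for two hours and compare incorporation per cell with controls. If it falls, they should impose the same shortfall for four days with cycloheximide, and separately with lactimidomycin, and ask whether either drug recreates the signaling change.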